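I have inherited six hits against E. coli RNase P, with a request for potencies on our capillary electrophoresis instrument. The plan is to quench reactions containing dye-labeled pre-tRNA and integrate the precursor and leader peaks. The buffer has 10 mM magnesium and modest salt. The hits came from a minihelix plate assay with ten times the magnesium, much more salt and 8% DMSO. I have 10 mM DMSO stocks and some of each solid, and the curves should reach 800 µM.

If I simply diluted these stocks, I could end up fitting curves to the little activity that the solvent leaves behind. The solvent percentage is 100 × top dose / stock concentration, so I would need 100 × 0.8 mM / 10 mM, or 8%. That suited the screen, but RNase P that withstands 30% DMSO on a minihelix with abundant ions may withstand only 1 to 2% in a reaction like mine. Separating the products in a capillary cannot restore cleavage that never happened. Those limits rest on only a few bacterial assays, so I need my own.

First, I will run the actual pre-tRNA and buffer with 0, 0.5, 1, 2, 5 and 10% DMSO. I will divide each initial rate by the rate without solvent and accept ratios close to one. Everything else depends on this. If the rate holds through 10%, my stocks can stay.

Second, I will compare that limit with my doses. A 2% ceiling would require 40 mM stocks. If the compounds will not dissolve that far, I will take fresh solid into PEG 200, where an 8 mM stock gives 800 µM at 10% final. I must confirm solubility and repeat the titration with PEG.

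Third, I will collect a time course in the chosen solvent and quench within its linear phase. Every dose gets equal solvent, and every run also gets a solvent-free tube, since calling the vehicle 100% hides whatever the vehicle costs.

Fourth, I will confirm the expected product and its inhibition on a denaturing gel, because the original fluorescence hits could be artifacts.

Finally, I will test direct binding and dose-dependent substrate displacement, and check whether each compound merely binds the substrate RNA. I should also warn the group that potency may move in either direction from the screen, perhaps by an order of magnitude.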